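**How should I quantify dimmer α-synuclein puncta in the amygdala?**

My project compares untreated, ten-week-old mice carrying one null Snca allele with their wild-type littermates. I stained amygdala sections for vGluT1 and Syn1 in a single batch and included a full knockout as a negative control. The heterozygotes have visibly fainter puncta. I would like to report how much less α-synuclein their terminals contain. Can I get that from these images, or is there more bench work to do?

**Best answer**

Yes, you can use the images you have. Extra staining is called for when α-synuclein is aggregating, for instance after fibril seeding. The stretch that Syn1 recognises, residues 91–99, may then become inaccessible and make terminals look vacant while they still hold protein. In that case you would check the result on adjacent sections with a C-terminal antibody.

Your mice are young and untreated, and they simply lack one working copy of the gene. They make less protein, with no aggregation to obscure it, so the ordinary interpretation holds.

Build your masks from the vGluT1 channel, measure Syn1 inside them, and subtract background. Reduce the data to one mean per mouse, then work out 100 × (1 − heterozygote mean / wild-type mean). Use mice as your sample size, and count puncta per area to see whether terminal density differs.

Your knockout lets you confirm specificity and set a common positivity cutoff. I would still make intensity the headline, because uniformly fainter puncta can slip below a cutoff in large numbers.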